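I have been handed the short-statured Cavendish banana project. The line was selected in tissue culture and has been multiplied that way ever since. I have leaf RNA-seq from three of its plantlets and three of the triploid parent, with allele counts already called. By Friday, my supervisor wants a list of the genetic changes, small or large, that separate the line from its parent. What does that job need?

Plantlets of one line can carry different deletions or be mixtures of cell lineages. If I demand agreement, one intact plantlet could erase the line's commonest deletion. Pooling would refill the missing alleles too.

So I'll require agreement only for point markers. For large events, I'll take sites heterozygous in every parental replicate, compare each plantlet separately, and keep runs of complete or partial allele loss across neighboring genes, even from one sample. Three plantlets cannot establish prevalence, so I'll then genotype DNA from dozens, sampling several organs alongside parental controls.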